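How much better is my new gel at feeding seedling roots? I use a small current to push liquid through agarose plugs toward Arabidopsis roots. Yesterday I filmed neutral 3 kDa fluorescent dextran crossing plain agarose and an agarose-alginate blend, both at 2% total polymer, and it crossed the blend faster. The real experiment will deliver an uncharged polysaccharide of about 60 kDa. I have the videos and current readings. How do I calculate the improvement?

Most people would divide the two dextran speeds, expecting any hindrance to cancel. However, electro-osmotic tracer mobility can depend on size even at 2% polymer, and an anionic additive can reverse the trend. In crosslinked gelatin, going from 3 to 70 kDa can halve mobility, while with polyacrylate it can add half, tripling the ratio. Evidence is limited and mixed between labs, so test your agarose directly.

1. Run neutral 3, 10 and 70 kDa dextrans through both gels in your root medium, with at least three channels per gel.
2. Measure each gel's resistance R and calculate E = IR/L from current I and channel length L.
3. Follow each front for equal periods with the field on and off. Apparent mobility is μ = (v_on − v_off)/E, which allows for diffusion.
4. Divide blend mobility by plain mobility separately for each size.

The 70 kDa ratio is your best guide to the polysaccharide. Quote a single improvement only if both gels show the same proportional change with size, within error.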